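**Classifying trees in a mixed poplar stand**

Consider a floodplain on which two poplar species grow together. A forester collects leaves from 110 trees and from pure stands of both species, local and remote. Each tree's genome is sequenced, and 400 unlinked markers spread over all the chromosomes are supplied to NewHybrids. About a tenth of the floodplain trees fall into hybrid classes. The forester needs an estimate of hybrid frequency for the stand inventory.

Accept the assignments, divide the number of hybrids by 110, and report that proportion with a binomial confidence interval. State the probability cutoff and list uncertain trees separately.

A similar proportion deserves suspicion when it rests on about ten microsatellites, because a few coincidentally shared allele lengths can make a pure tree resemble a hybrid. Such errors can suggest interbreeding between fully isolated species. These assignments, however, draw on 400 independent markers, and a few coincidences cannot outweigh the rest of the genome. The ordinary estimate is appropriate for the inventory.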